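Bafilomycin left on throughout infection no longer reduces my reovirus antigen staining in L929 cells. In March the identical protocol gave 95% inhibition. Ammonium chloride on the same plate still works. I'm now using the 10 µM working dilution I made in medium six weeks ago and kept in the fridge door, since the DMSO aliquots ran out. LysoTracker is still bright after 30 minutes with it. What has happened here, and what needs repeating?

Your bafilomycin has almost certainly lost its activity. It does not keep in aqueous medium for six weeks, and it can also stick to the tube. An active dose should largely abolish LysoTracker staining in 30 to 60 minutes, so the bright signal says the compartments are still acidic. Because ammonium chloride works on the same plate, the infection still depends on acidification and your staining can detect inhibition.

Discard the dilution and order fresh compound. Dissolve it in anhydrous DMSO at 100 µM, and store single-use aliquots at −20 °C, protected from light. Dilute into medium just before use. A 1:1,000 dilution gives 100 nM with 0.1% DMSO.

Before spending an infection on it, treat L929 cells for an hour with vehicle, your March concentration and 100 nM, adding LysoTracker for the last 30 minutes. Image at identical settings. If you want direct confirmation for your records, save enough of the old dilution for one well. Then repeat the March protocol with fresh bafilomycin, matched DMSO, 20 mM ammonium chloride and uninfected cells. Count nuclei too, as prolonged bafilomycin can be toxic. I would expect inhibition to return to around 95%.

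Repeat every experiment whose conclusion relies on that fridge dilution, including any that seemed to work partially, because you cannot know what dose the cells received. Start with those where you concluded that bafilomycin had no effect, and tell anyone who borrowed the tube. The March results stand if they used the DMSO aliquots, as do the ammonium chloride comparisons with their own controls.

If fresh drug fails to dim LysoTracker, check the dilution arithmetic and try another lot or concanamycin A at 10 to 50 nM. If it clears the staining but still does not block infection, check that it is present from an hour before adsorption and in every medium change. Ammonium chloride can cover urgent experiments while you wait for the order.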